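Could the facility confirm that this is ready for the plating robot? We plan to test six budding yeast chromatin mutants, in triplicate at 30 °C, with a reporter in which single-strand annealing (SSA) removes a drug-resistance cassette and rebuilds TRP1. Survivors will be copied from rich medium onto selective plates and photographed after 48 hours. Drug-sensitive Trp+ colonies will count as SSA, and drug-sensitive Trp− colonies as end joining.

Thanks for the details. Your question concerns a molecular event, but our camera records an outcome several steps downstream. Anything that stalls along the way looks as though it never started. Screens for enzymes that cut the polymer levan suffer from this: active clones can leave agar uncleared, probably because clearing takes more than the first cuts.

In your case, cells must also express TRP1 and multiply before the photograph. A mutant that is poor at either would seem to favour end joining. With a comparable fission yeast reporter, chromatin-mutant colonies can fail on the replica despite carrying the SSA product, for reasons unknown. For your strains, that is only a suspicion.

To settle it, please keep the rich plates and send 10–20 drug-sensitive Trp− colonies per strain for junction sequencing, plus parental and Trp+ controls. If junctions match phenotypes, your counts stand. If SSA products appear, reassign that proportion of the class, and we'll run qPCR time courses of cutting and product to look for delayed repair.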